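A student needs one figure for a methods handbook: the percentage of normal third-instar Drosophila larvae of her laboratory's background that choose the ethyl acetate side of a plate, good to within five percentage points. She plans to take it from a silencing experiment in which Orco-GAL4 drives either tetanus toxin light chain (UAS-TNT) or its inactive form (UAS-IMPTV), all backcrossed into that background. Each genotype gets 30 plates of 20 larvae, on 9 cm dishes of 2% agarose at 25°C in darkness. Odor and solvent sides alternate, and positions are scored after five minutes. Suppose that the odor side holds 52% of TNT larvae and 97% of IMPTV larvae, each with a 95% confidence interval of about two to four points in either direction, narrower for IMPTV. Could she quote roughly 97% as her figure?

Your IMPTV larvae were designed as a control for silencing, so the question is whether they can also stand in for normal animals. They carry two transgenes and express GAL4 and a foreign protein in the very neurons being tested. Any residual toxin activity or expression burden could make them differ from the plain background.

But consider which way that would push the number. Active toxin brings the larvae to 52%, essentially chance, so partial impairment should lower the IMPTV score. Normal larvae would then score above 97%, and they cannot exceed 100%. Even allowing for an interval reaching down to about 95%, that leaves the true value within roughly three points of your figure. Had the control scored 75%, hidden impairment could have mattered a great deal, but here there is little room for it.

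To miss your tolerance, normal larvae would have to score below 92%, meaning that the transgenes improved attraction. That is conceivable, for instance if slight dampening made a very strong odor less aversive, but nothing you describe suggests it. Backcrossing makes a background difference unlikely, and darkness removes most concern about visual effects of the transgene markers.

Could the plate itself inflate the score? Alternating sides cancels a fixed positional bias, and the chance performance of TNT larvae argues against a nonolfactory pull. Larvae sharing a dish are not fully independent, but with 30 plates and only about 18 of 600 animals off the odor side, modest clustering should not use up your margin.

So yes, I am fairly confident she can quote roughly 97% without another experiment. The handbook entry should say that it was measured in backcrossed Orco-GAL4, UAS-IMPTV controls and give the odor dose and assay conditions to which it applies.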